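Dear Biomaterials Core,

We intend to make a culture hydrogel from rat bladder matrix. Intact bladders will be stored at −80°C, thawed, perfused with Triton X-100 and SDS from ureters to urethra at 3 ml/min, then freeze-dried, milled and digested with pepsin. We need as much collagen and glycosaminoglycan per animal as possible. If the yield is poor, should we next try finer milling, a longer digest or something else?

Dear colleagues,

Before the tissue ever reaches the mill, it will spend hours as an elastic chamber fed by a pump and emptied through a small passage. Liquid backs up in that arrangement. The resulting stretch probably damages the wall, while material already freed may linger long enough to reattach.

Your small passage is the urethra, and rat bladders drained that way can lose half or more of their collagen and most of their glycosaminoglycan, while keeping more DNA. A low yield would look like incomplete digestion, although the missing material would have gone out with the perfusion waste. Neither milling nor pepsin could recover it.

We would therefore remove the apex before perfusion, so that the bladder drains instead of filling. You are grinding the organ anyway, and have no use for its shape. Connect both ureters with 26-gauge needles and stay at 3 ml/min, enlarging the hole if fluid collects. Run 1% Triton for six hours, deionized water for one and 1% SDS for two, then rinse with water for 24 hours. Send us some of that tissue undigested, along with native bladder. With the apex open, both matrix components should be close to native levels.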